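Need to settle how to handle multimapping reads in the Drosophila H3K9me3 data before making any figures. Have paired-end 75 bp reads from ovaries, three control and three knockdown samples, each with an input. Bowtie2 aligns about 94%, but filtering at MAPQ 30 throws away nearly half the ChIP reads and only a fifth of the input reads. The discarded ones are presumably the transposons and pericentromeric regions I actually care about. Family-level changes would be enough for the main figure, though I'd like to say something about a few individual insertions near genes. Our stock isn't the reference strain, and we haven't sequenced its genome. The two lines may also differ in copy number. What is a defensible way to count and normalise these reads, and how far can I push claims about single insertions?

Use all mapped fragments for family-level counts, and reserve MAPQ 30 for individual loci. Losing more ChIP than input reads is expected for H3K9me3.

1. Align to dm6 with Bowtie2, keeping one best alignment per pair without a MAPQ filter. Sum fragments over RepeatMasker annotations by family, counting each once. Random placement among copies matters little once they are pooled. Cross-check by mapping to transposon consensus sequences, which depends less on reference insertions.
2. Calculate ChIP over matched input for each family in each replicate. This corrects for copy number to a first approximation, and comparing the inputs shows which families differ between lines.
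3. Avoid scaling only by total reads, because so much of the ChIP is repetitive that a global loss could be hidden. Use spike-ins if you included them. Otherwise, scale on large euchromatic background bins lacking H3K9me3, and show whether the result survives library-size scaling. This assumes comparable IP efficiency, so support any global claim with a western or spike-in ChIP-qPCR.
4. Test the log2 enrichments in limma, or the counts in DESeq2 with a genotype by assay interaction and your own size factors. Plot all three replicates.

For single insertions, you can claim changes in H3K9me3 over the unique flanks, once you have shown that the insertion is present in both lines. Many euchromatic reference insertions will be absent from your stock, and an insertion missing from the knockdown line would look just like loss of the mark.

Your inputs are effectively low-coverage genome sequence, so pool them by line and look for junction reads and discordant pairs with a caller such as TEMP2. A missing call is weak evidence at low depth. Confirm your few candidates and their zygosity by junction and empty-site PCR, then quantify unique reads across 1–5 kb of flank and validate by junction ChIP-qPCR. Do not assign internal signal to one copy without distinguishing variants. If you want a genome-wide insertion analysis, sequence both lines with long reads.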